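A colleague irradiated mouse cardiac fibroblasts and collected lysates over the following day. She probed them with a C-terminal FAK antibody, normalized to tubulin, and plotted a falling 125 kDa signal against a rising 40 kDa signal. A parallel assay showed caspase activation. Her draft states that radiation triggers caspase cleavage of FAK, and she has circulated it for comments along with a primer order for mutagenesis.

The conclusion goes beyond the evidence. Genotoxic stress can drive transcription of FRNK, a roughly 40 kDa protein sharing FAK's C terminus, while FAK falls for unrelated reasons. Neither mirrored curves nor caspase activity separates this from cleavage.

She should postpone mutagenesis and irradiate cells lacking full-length FAK, after checking that their allele retains FRNK's internal promoter and exons. Appearance of the band there would show that it forms without cutting FAK. For now, the draft should describe the C-terminal band, FAK loss and caspase activation as concurrent observations.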